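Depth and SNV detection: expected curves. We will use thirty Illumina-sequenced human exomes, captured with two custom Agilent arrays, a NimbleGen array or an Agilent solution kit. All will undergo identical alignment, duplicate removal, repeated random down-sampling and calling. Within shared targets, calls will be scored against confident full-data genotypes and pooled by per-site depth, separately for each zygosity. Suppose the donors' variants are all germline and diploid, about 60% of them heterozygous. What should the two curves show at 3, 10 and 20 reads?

The caller responds to good-quality reads carrying the alternate base. Nearly every read does so at a homozygous variant, and about half at a heterozygous one. With no variant present, errors at roughly 0.1–1% per base seldom supply matching alternate reads. If two are required, ideal heterozygote detection is 50% at three reads, 99% at ten and virtually 100% at twenty.

Capture methods could hide alternate alleles to different degrees, making pooling misleading. However, long probes tolerate single mismatches well, and platforms differ mainly in the depth delivered to each site, which is already accounted for. At ten reads, lowering the alternate fraction from 50% to a plausible 45% reduces ideal detection only from 99% to 98%. A serious divergence would require fractions near 30% across many sites, which is unlikely.

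Both curves should therefore rise and plateau, with homozygotes well ahead. Rough practical expectations are 85–95% for homozygotes and 35–55% for heterozygotes at three reads, nearly 100% and 90–95% at ten, and nearly 100% and 98–99% or better at twenty. The three-read values depend most on caller thresholds. Pooling is reasonable, and the 60% heterozygous share affects neither separate curve.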